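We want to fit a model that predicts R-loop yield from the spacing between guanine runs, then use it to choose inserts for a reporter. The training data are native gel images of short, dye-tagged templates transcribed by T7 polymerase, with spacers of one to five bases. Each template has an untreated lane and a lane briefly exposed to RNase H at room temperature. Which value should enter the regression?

Let F and S be the untreated lane fractions of the faster and slower R-loops. Digestion typically removes S, but displaced-strand quadruplexes protect a proportion r of F. The signal lost is therefore (F + S) − rF. Because r tends to rise as spacers shorten, fitting that loss would confuse resistance with poor formation.

Fit F + S instead. First verify that both bands disappear with ITP plus GMP replacing GTP, and migrate behind quadruplex-only DNA. Protection is not seen consistently across laboratories, so follow your own digestions over time at 25 and 37 °C.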